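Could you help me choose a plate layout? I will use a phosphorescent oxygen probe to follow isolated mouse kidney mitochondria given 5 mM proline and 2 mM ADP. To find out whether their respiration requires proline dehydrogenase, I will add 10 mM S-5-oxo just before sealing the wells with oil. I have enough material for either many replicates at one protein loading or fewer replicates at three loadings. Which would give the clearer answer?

Mouse kidney mitochondria respire on 5 mM proline through proline dehydrogenase, yet 10 mM S-5-oxo does not detectably slow them, although it slows liver mitochondria. Either layout would therefore invite a false negative.

Switch to tetrahydro-2-furoic acid (THFA), which is effective in both organs. Should the signal stay unchanged, assay the enzyme, and discount its role only if it is almost entirely blocked under your conditions. Choose one loading, and spend the spare wells on a THFA series up to 10 mM, vehicle controls and succinate-only checks for nonspecific inhibition.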